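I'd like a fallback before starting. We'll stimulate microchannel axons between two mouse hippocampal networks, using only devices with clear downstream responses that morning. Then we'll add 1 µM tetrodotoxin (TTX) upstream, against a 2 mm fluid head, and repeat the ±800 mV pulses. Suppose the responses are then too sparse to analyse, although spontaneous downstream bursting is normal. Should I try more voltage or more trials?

Poor axon growth would be everyone's first guess, but your morning screen excludes it. Notice that between screen and test you add something capable of blocking the signal's route, right beside that route. If such an agent spreads even slightly, the input fails while the receiver looks healthy, and pushing harder doesn't remove the block.

In these devices upstream TTX eliminates most evoked responses, fluid head notwithstanding. It probably reaches the axon segments you stimulate. Extra trials would mostly collect failures, and extra voltage risks damaging electrodes and cells.

Change the drug first. On a fresh device, block upstream excitatory synapses with CPP and CNQX, both at 50 µM, in place of TTX. The axons then stay excitable. Keep your original pulses and the higher downstream level, and allow 20 minutes before counting. Upstream responses should disappear while downstream ones persist. If those fade too, check whether the antagonists are leaking into the downstream chamber.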